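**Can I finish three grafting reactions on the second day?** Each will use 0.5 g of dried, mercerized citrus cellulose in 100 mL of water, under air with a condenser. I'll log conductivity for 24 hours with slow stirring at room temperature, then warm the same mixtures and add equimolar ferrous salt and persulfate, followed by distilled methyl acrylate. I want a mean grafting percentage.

**Best answer.** Air is the usual objection, but this reaction tolerates it under a condenser.

Dried starting material also catches my eye, because reagents shut out of a solid make it seem unreactive. This fiber barely grafts when used immediately, probably because its pores have closed. That requires it to be still unswollen when the chemistry starts, however, and your conductivity logging already gives it the full day in water that restores reactivity.

Keep your schedule. On the second day, initiate all three at 40 °C, add monomer to 0.24 mol/L after 10–15 minutes, and allow two hours at 55–65 °C. Then wash, extract with acetone for 72 hours, dry, and average the percentage gains.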